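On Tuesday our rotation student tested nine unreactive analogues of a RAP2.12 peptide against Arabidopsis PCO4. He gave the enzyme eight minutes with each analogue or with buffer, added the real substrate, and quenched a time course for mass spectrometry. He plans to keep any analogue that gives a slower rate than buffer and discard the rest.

He could discard his best inhibitor that way. Those eight minutes with a substrate mimic can prime PCO4 to work several-fold faster, outweighing real inhibition, while the buffer control stays unprimed. He should repeat the screen with each analogue mixed into the substrate before either touches the enzyme, keeping the eight-minute exposure in parallel wells as its own experiment. Each arrangement needs its own buffer control. The analogues to keep are those that, added with substrate, reduce the rate by more than the controls vary.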